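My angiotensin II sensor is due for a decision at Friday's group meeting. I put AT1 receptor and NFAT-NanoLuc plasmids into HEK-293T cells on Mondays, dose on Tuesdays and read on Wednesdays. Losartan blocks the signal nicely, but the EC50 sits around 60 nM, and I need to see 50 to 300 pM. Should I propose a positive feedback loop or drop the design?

Propose a stable receptor pool first. Transient co-transfection can inflate EC50 more than a hundredfold, probably through uneven plasmid uptake, which adjusting DNA doses does not remove.

Move the constitutive receptor and the reporter into Sleeping Beauty transposons with different markers. Give 600,000 cells 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg polyethyleneimine for 16 hours. Select for about ten days, starting at 5 µg/mL blasticidin and 2.5 µg/mL puromycin, and check that untransfected cells die.

Then dose the pool, your usual transfectants and receptor-free cells side by side with vehicle and 1 pM to 10 µM peptide, in triplicate for 24 hours. Fit Hill curves with both plateaus and compare log EC50 across independent runs. You need graded responses at 50 to 300 pM that exceed the vehicle mean plus three standard deviations.

The size of the gain rests on little evidence, so let your own curves decide. Screen clones if the pool is marginal, and build the loop only if stable cells still miss.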